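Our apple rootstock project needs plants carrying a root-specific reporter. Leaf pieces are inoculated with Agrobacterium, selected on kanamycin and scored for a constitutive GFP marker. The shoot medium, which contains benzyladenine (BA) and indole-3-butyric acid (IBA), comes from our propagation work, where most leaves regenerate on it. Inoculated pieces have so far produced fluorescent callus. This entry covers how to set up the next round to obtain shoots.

Infected cells under selection can need different hormones from untreated tissue, so propagation records may greatly overpredict transgenic recovery.

1. Keep the basal medium and explant type, but screen hormones again on inoculated, selected leaves, because these are the tissues that must regenerate.
2. Include indole-3-acetic acid (IAA) alongside IBA. This matters most, since changing the auxin can succeed where adding more fails.
3. Cross each auxin at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Wider spacing could skip a narrow response. Retain the propagation recipe as a control.
4. Allow about 150 explants per treatment, across at least four plates and several infections. That gives a 95% chance of at least one success at a 2% rate.
5. Maintain each combination from preculture through shoot formation, because switching back would leave the decisive stage untested.
6. Compare independent GFP-positive shoots per inoculated explant, since glowing callus may never form shoots.

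These ranges rest on limited grapevine evidence, so repeat the best apple treatment before adopting it.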